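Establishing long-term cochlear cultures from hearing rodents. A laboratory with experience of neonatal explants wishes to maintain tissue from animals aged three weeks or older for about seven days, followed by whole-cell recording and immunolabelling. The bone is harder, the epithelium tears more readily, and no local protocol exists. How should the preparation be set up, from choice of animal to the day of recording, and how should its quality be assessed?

Start with apical turns from gerbils aged about three weeks, whose inner hair cells stay recordable for at least eight days but regress in ordinary medium. Establish 48-hour survival before attempting seven days. Expect substantial outer hair cell loss, and treat these conditions as a starting point.

1. Choose animals before ossification advances further. Mouse explants survive poorly, but if mice are essential, avoid strains with early hearing loss.
2. Dissect promptly in cold, sterile L-15. Chip away the bone, retain the limbus as a handle, and avoid proteases and calcium-free solutions. If tearing persists, culture the opened cochlea with its bony support.
3. Mount on collagen-coated coverslips, Cell-Tak or a membrane insert under shallow DMEM/F12 (100 to 150 µl per coverslip) with 10 mM HEPES, 2% or 7% serum and ampicillin. N2 and B27 are optional. Avoid aminoglycosides, including streptomycin.
4. Buffer free calcium to about 40 µM with roughly 2.2 mM HEDTA, checked for your medium. This helps preserve BK current, otherwise lost by about day 5 because millimolar calcium closes most resting transducer channels.
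5. Incubate at 37°C in 5% CO2, replacing half the medium every two days.
6. Record in saline containing 1.3 mM calcium, using a potassium-based internal and 2 to 4 megohm pipettes after clearing supporting cells.
7. Fix sister pieces in 4% paraformaldehyde for 20 to 30 minutes, and label myosin VIIa, CtBP2, BK and actin.

Assess quality against fresh, position-matched tissue on days 1, 3 and 7, using cell counts, bundle integrity, FM1-43 uptake, resting potential, and BK and KCNQ currents. Resting potential can stay normal as cells regress, so if the immature inward rectifier, spiking or acetylcholine responses appear in inner hair cells, recheck calcium or shorten the culture.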